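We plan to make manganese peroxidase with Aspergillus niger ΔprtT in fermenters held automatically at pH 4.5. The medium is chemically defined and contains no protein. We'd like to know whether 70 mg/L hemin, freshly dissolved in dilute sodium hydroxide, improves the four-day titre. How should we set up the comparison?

Many would worry about the alkaline stock, but your pH control takes care of that. Your question does resemble one in which an additive's active ingredient gets credit for the material carrying it. Hemoglobin's boost can be matched by 5–7.5 g/L heme-free soy protein or skim milk, even in ΔprtT, while albumin gives so little that heme wrongly seems responsible. That varies among laboratories, so hemoglobin users should check it in their own strain.

For that confusion to arise, though, protein has to enter with the heme. Your stock brings none, so the ordinary comparison is sound. Run at least three independent cultures with hemin and three with the same volume of solvent. Sample daily and subtract the corresponding medium blanks. Hemin may well do nothing, but a reproducible gain can be credited to adding it.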